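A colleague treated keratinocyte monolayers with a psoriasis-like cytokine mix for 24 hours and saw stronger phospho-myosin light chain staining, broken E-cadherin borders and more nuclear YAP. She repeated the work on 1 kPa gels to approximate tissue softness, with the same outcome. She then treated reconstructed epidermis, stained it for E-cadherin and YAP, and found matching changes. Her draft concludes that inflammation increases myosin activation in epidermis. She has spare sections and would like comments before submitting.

Stain the spare sections for phospho-Ser19 and phospho-Thr18/Ser19 myosin light chain, and expect both to fall. These cytokines can have opposite effects in monolayers and stratified tissue, and soft gels do not close that gap. Damaged junctions and nuclear YAP occur in both, so neither supports her conclusion. She should divide background-subtracted epidermal intensity in treated tissue by that in untreated tissue, then inspect suprabasal cell outlines for fragmentation. Evidence for the reversal is narrow, so she should confirm it in independent cultures before rewriting.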